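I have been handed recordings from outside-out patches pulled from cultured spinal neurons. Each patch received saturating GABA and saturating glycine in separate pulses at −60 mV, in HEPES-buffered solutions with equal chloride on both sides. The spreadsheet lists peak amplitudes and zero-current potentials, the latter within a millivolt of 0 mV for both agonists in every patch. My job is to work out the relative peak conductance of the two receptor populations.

Before dividing one column by another, I need to know whether the driving forces cancel. The current ratio equals the conductance ratio multiplied by (V − E_GABA)/(V − E_gly).

That last factor can be troublesome for synaptic currents in whole cells, where the two reversals may sit 10–15 mV apart and well negative to the chloride prediction. Poor dendritic clamp, local chloride differences and bicarbonate are possible causes. In that setting I would build a current-voltage curve for each component and compare slopes. The evidence varies between labs, so the thing to check is the reversal actually measured.

These patches have no dendrites, and the spreadsheet already shows both responses reversing at 0 mV. The factor is therefore one, and the ordinary calculation is right.

I will divide each baseline-subtracted peak by −60 mV to get its conductance, form the GABA/glycine ratio within each patch, and summarize across patches. I will state the voltage and agonist concentrations with the result. No further recording is needed.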